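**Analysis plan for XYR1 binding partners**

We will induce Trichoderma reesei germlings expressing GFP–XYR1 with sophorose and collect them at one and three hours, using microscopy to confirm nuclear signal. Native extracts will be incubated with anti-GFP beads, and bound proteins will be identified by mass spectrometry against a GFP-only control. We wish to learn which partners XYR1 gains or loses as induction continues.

Non-denaturing extracts of these germlings contain progressively less full-length GFP–XYR1 and more GFP-sized material over this interval, despite protease inhibitors. The beads can capture both, so a partner could seem to leave merely because less intact bait was recovered. The reportedly intense nuclear fluorescence does not guarantee equal bait.

At each imaging time, we will split the harvest between pull-down buffer and immediate TCA lysis. We will compare 20 µg of each on one anti-GFP blot, with untagged, stable-fusion and free-GFP controls, and also blot the bead eluates.

If both TCA samples are mostly full length, imaging will stand in for nuclear XYR1. Fragments confined to native lanes will then be attributed to extraction, and we will try faster, colder handling, checking by blot whether it helps. If TCA samples also contain prominent fragments, their full-length band will measure whole-cell XYR1, and images will be described only as GFP signal.

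In either case, we will assess partner recovery relative to intact bait in the eluate, and withhold any claim of partner loss where that bait is scarce.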